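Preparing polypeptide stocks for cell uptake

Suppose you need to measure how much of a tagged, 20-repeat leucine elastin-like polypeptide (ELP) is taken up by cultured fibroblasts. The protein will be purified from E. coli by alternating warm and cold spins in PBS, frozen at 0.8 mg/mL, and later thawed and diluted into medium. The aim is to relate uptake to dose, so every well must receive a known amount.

Temperature cycling relies on an ELP going back into solution in the cold. At least one tagged, 20-repeat leucine ELP does not. In PBS it assembles at 15–20 °C, and after heating it is still aggregated following a few minutes at 5 °C, whereas versions with 80 or 160 repeats redissolve near that temperature. At 0.5–1 mg/mL the precipitate is visible. Any that reaches the cold spin leaves with the debris, and any in a stock makes pipetted doses uneven. Laboratories do not all find the same behavior, so begin by testing your own material.

1. Set aside an unheated aliquot, and put a small portion of the batch through the usual warm step and warm spin.
2. Resuspend that pellet in ice-cold PBS at working concentration, mix gently on ice for 30 minutes, and spin cold.
3. Run equivalent amounts of supernatant, pellet and unheated aliquot on a gel. If the ELP is back in the supernatant, purify as usual.
4. If much remains in the pellet, shorten the warm step and keep the protein off the bench, since room temperature is also above its transition. Bath sonicate on ice before the cold spin. This is a workable routine above roughly 0.4 mg/mL, though it has not been shown to beat other methods.
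5. Confirm recovery on a gel before scaling up. Save every cold pellet until you have located the protein.
6. After thawing the 0.8 mg/mL stock, sonicate it on ice for 30 minutes.
7. If the stock must contain single chains, look for a size below about 10 nm by dynamic light scattering at 5 °C. Even a clear sample can hold particles.

Sonicated material aggregates again when heated, so the cells should not be assumed to meet single chains at 37 °C. For this assay, make the dilutions from freshly sonicated stock and keep them on ice until dosing.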